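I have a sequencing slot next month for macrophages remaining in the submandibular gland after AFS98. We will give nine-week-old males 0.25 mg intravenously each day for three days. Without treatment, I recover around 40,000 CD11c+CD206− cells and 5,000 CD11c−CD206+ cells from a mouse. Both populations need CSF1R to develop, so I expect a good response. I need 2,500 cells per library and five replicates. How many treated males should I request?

Pencil in fifteen per replicate, or seventy-five, but run a pilot before ordering because the real need could be far lower.

That estimate assumes 5% of each population remains, leaving 2,000 CD11c+ and 250 CD206+ cells per mouse. Multiply 2,500 by a safety factor of 1.5, divide by each yield, round up and keep the higher answer.

Developmental dependence does not tell you what three days of antibody will do. Your CD11c+ cells should fall sharply. CD206+ cells can be relatively spared on your schedule, but findings vary among labs and regimens, and nobody has isolated why.

Treat a few males exactly as planned, alongside isotype controls. Calculate each population's retention from cells per gland, since survivors gain percentage share without multiplying. Also stain tissue for IBA1 and CD163 to separate true loss from poor release during digestion.

Should half your CD206+ cells remain while CD11c+ retention is 5%, two mice per replicate would suffice, and CD11c+ cells would be scarcer. Preserved numbers would still not imply unchanged gene expression.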